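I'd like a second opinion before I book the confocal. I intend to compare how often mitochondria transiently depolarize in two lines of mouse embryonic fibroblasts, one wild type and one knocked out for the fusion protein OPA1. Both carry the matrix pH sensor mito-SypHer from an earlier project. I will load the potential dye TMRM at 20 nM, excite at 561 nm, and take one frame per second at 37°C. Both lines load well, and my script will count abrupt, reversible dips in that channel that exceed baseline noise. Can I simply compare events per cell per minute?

An event count reflects depolarizations only as faithfully as the recorded signal follows them. That becomes a problem when people count mitoflashes, the brief matrix pH rises that SypHer reports. In cultured mouse embryonic fibroblasts, deleting OPA1 removes nearly all detectable flashes while depolarizations continue at roughly the usual rate. Laboratories differ on that finding, so anyone scoring flashes in such a knockout should record potential alongside pH.

Your script, however, reads the 561 nm channel. Those dips come from TMRM leaving mitochondria as their potential falls, and they will be counted whether or not a pH rise is visible. The sensor in your cells plays no part in the measurement.

Keep loading and illumination the same for both lines, and discard focus shifts as you normally would. Divide each cell's count by the minutes recorded, average within each independent culture, and compare the genotypes using those averages. Call the result depolarization frequency. Book the confocal and run the experiment as you have designed it.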